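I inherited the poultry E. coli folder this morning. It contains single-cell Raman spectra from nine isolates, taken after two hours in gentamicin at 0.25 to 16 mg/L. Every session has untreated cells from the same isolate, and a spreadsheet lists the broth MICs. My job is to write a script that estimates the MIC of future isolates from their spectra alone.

My first instinct is one mean spectrum per dose, but that assumes the cells move together. With gentamicin around the MIC, they may not. Nucleic-acid bands can climb as protein bands drop, the reverse can happen in neighbouring cells, and others can sit still. The mean would understate the response and I would overestimate the MIC. Logistic regression won't rescue me either, because "affected" lies at both ends of an axis.

So I'll keep one row per cell, normalise it, and take away its isolate's control mean for that session. I'll look at histograms of the first principal component scores without trimming either extreme.

Then I need a radial-kernel support vector machine on the full differences, trained on susceptible isolates with zero dose as one class and inhibitory doses as the other. Lower doses and resistant isolates stay aside for testing. The script will tally predictions at each concentration and return the point where the majority switches.

I don't know how much this gains over averaging, so I'll score both on the same withheld sessions.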